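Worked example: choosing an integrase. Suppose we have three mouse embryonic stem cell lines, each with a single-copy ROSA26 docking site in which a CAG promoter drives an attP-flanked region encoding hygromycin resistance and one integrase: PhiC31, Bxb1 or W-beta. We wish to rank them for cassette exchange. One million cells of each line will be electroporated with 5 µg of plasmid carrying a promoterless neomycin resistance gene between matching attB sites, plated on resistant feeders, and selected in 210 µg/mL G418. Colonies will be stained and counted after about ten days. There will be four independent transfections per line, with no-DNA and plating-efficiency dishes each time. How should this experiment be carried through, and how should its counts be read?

Let's start with what makes a colony. Neomycin resistance has no promoter until recombination places it behind CAG, so each resistant colony should usually mark an event at the dock. Because the lines share a locus, promoter and copy number, we have a fair basis for comparison.

Could random insertion beside another promoter fool us? It can happen, and the no-DNA dishes won't reveal it. However, the plasmid must integrate, land in an expressed gene in a usable configuration, and make enough protein to survive G418. From a million cells and 5 µg of circular donor, we would roughly expect zero to a few such colonies, at similar rates in each line. To upset the ranking, that background would have to approach the differences between lines. It should matter only when an integrase yields almost nothing, and donor transfected into parental cells would measure it.

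We should also consider recombination at only the promoter-side attP, which inserts the whole plasmid and still confers resistance. This is real integrase activity, but the exchange is unfinished. It would change the ranking only if the enzymes differed in completion enough to offset their colony counts, so it matters most for close results.

We can therefore run the experiment as planned. We use matched cell passages and circular DNA preparations, start G418 about a day after electroporation, and confirm that the no-DNA dishes clear. Before staining, we pick roughly two dozen colonies per line, where available, and check both junctions and loss of the old cassette by PCR. We then divide colony counts by cells plated and by the matching plating efficiency, and multiply by the correctly exchanged fraction. Clear, consistent differences should reflect the integrases and give us a valid ranking in this system, while a few colonies near background would not establish activity.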